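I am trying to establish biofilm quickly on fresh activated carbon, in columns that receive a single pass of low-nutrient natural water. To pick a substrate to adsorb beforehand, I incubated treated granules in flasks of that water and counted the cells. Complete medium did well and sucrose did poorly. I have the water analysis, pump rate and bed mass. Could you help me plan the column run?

Base the choice on the minerals delivered over the whole run. Flasks exhaust their nitrogen and phosphorus, which favours complete medium, whereas flow replenishes them. For each element, calculate concentration × flow × eight days ÷ dry carbon mass. If supply approaches or exceeds 1.2 mg nitrogen and 0.26 mg phosphorus per gram, preload 24 mg sucrose per gram. It stays adsorbed and can yield several times more biofilm, peaking temporarily around day eight. If supply falls far short, raise the flow. Evidence comes from one groundwater, so check both substrates in small flowing columns.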